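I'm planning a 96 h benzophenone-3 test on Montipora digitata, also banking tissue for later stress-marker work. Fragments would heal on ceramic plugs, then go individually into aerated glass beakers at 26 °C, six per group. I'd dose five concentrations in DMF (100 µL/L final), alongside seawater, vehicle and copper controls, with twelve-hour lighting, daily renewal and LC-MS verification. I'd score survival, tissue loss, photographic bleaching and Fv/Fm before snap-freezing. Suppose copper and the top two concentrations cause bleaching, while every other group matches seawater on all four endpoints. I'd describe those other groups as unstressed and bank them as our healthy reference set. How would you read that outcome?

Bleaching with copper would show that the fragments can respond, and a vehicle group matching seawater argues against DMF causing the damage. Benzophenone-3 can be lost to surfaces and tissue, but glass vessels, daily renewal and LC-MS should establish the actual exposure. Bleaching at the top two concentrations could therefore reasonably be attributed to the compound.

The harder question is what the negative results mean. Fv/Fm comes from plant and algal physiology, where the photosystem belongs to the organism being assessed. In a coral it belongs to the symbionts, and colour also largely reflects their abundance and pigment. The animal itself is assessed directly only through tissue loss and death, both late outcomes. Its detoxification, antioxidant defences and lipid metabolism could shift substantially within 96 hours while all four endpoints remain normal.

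What, then, have the normal-looking groups been exposed to? Every dosed and vehicle fragment receives 100 µL/L DMF, about 1.3 mM of a solvent that readily enters cells, for four days. That level is customary, but nothing here shows that this animal tolerates it. If DMF stresses the host while sparing its algae, the vehicle group would match seawater on all four endpoints, and a solvent response would become the healthy baseline.

The outcome therefore shows no detected change in those endpoints, and no DMF-exposed group, including the vehicle control, should be called unstressed. Bank only seawater fragments as the reference. Also examine the animal directly under a stereomicroscope during exposure, scoring mesenterial filament ejection and deep polyp retraction against seawater. An excess in the vehicle group would mark the dosed results as potentially confounded by solvent.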